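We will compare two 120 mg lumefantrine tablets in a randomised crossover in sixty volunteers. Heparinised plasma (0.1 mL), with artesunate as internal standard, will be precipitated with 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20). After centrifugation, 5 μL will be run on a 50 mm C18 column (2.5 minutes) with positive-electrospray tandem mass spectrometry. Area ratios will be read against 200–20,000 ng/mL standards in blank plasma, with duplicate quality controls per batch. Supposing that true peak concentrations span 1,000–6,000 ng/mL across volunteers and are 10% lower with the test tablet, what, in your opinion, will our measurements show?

The main thing I would weigh is that precipitation leaves phospholipids in the extract, and on a 2.5 minute run some could co-elute with a compound as lipophilic as lumefantrine. Artesunate is chemically different and may not track the resulting suppression, so some donors could read high or low against your standards. However, you dilute the plasma 19-fold and inject the equivalent of only about 0.26 μL, which is a light matrix load. I would expect donor differences of roughly several percent, perhaps 10–15% in unusual samples. More importantly, each volunteer receives both tablets, so a consistent personal bias cancels in the ratio. To erase the difference, the matrix would have to favour test samples by about 11% across both sequences. With matched meals and each person's periods analysed together, there is little reason for that to happen.

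Artesunate can also hydrolyse in plasma, which would inflate the area ratios. This would matter if study samples stood much longer than standards after spiking, but prompt precipitation and cool storage of extracts should keep the loss small and common to both tablets.

I expect your measurements to follow the true concentrations, with peaks of about 1,000–6,000 ng/mL for the reference and 900–5,400 ng/mL for the test, comfortably within your calibration range. The geometric mean test/reference ratio should be near 0.90. Individual ratios will scatter widely because lumefantrine absorption is variable. Assuming a rough within-person variability of 30–40% and an adequate washout, the 90% confidence interval around that estimate would be about 0.82–0.98 to 0.80–1.01. You should therefore see the reduction at about its true size, although meeting the 0.80 lower bioequivalence limit could be a close call.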